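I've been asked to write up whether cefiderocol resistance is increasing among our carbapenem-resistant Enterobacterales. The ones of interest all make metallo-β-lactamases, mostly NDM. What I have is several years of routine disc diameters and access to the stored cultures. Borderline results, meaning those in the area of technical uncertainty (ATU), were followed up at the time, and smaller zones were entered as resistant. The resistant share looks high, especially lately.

Before plotting anything, I should ask what "resistant" means in this file. Mostly it means an unconfirmed small zone, and for such isolates that call can be wrong more often than right. Following up the ATU never touched that error. Even a change of agar or disc supplier might mimic a trend.

The main job, then, is to revive everything that wasn't clearly susceptible and obtain minimum inhibitory concentrations by microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth. I'll use ≤2 mg/L as susceptible throughout, provided the current table agrees. Each year's rate becomes clear disc susceptibles plus broth susceptibles, over everything tested that year. Until I have that, I can't claim resistance is spreading.

How badly our materials perform is unknown, as little is established across brands. I'll put some large-zone isolates through broth too, then compare categories for each zone band. I want at least 90% agreement, and no more than 3% of broth-susceptible isolates called resistant by disc, before trusting small zones again. A few conflicting isolates should go to the reference laboratory.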